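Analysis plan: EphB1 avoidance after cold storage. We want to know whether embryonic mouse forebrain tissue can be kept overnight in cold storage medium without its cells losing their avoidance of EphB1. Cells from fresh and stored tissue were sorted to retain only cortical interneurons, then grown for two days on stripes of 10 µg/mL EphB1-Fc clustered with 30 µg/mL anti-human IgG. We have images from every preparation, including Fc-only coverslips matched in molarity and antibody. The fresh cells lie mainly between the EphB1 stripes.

Holding a cell on a stripe can take more protein than driving one away. This matters in mixed cultures, where a coating that repels interneurons may leave striatal neurons evenly scattered even though they detect it. Before calling such a second population unresponsive, one would test about five times the concentration.

Our cultures contain only sorted interneurons, and the sole outcome is repulsion, which the fresh cells already show. There is no stop response for this coating to miss. We will therefore analyze the existing 10 µg/mL coverslips as usual.

A scorer blind to storage condition will count somata on and off the stripes and divide each count by the corresponding area. From these densities, we will calculate preference as D_on/(D_on + D_off). Values below 0.5 indicate avoidance, provided the Fc controls sit near 0.5. We will average coverslips within each independent preparation and report the difference between stored and fresh tissue with its confidence interval.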